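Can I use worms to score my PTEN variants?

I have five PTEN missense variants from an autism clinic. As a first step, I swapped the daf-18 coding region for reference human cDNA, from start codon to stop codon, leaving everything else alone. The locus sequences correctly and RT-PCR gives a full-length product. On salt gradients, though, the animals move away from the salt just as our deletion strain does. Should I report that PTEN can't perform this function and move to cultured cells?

Rebuild the strain first. PTEN can support this behavior at single copy, but between the daf-18 promoter and the daf-18 3′ UTR it can look null despite being transcribed. Your checks establish DNA and RNA, and neither shows that you have enough protein.

1. Change the layout, which is the important part. After the native promoter, put GFP::T2A, PTEN in frame with a stop codon, and the unc-54 3′ UTR. Follow that with a loxP-flanked neomycin resistance and pharyngeal GFP cassette. Don't assume that changing the UTR alone will do, as its effect hasn't been separated from the other features. Protein shortage is an unconfirmed explanation, and added introns and codon optimization are untested remedies here.

2. Target the cut immediately after the start codon, with roughly 500 bp arms flanking the worm reading frame. Don't excise the cassette. The gene is expressed with it present, and it is handy in crosses.

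3. Use that guide and those arms to make a control lacking PTEN.

4. Run this null, wild type and the new reference strain together. Let a 50 mM NaCl plug form a gradient overnight, then give 100–200 adults per plate 40 minutes. Score (A−B)/(A+B), with A the count in the salt zone and B the count in the control zone. Each plate is one replicate. Rescue may be incomplete, but it must stand well clear of plate variation.

5. If it still fails, overexpress PTEN from an extrachromosomal array in the relevant neurons. Success there points to the knock-in's expression.

6. Only after rescue, build your five variants identically and compare them with the reference PTEN strain. Add inactive G129E, which should match the null.

This design won't suit questions about native 3′ UTR regulation, and it is unproven beyond this gene. For a human protein that can't work with worm partners, you would edit conserved worm residues instead.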